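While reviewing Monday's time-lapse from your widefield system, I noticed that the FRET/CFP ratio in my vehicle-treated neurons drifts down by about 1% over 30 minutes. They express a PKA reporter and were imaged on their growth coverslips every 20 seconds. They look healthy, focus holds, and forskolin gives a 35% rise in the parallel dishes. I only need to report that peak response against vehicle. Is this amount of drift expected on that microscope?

Yes, a 1% drift over 30 minutes is normal for widefield FRET imaging, usually because the acceptor bleaches slightly faster than the donor. With healthy cells, stable focus and a 35% forskolin response, it needs no correction or repeat.

Normalize each cell to its own pretreatment baseline and compare the forskolin peak with vehicle over the same time window, which accounts for the drift automatically.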